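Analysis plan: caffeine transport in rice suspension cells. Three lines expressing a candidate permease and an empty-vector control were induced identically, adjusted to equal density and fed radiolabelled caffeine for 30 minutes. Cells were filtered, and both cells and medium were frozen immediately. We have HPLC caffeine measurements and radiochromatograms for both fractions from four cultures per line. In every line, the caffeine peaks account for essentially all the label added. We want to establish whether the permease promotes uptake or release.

We will assign direction directly from the caffeine measurements.

Measuring only the supplied compound can mislead when cells rapidly convert it to conjugates. An exporter may then deplete a large, unmeasured store while the small free pool rises, making it resemble an importer. Here, essentially all the label remains in caffeine in every line. There is no appreciable conjugated store, so hydrolysis and conjugate assays are unnecessary.

1. We will convert peak areas to concentrations with a caffeine standard curve. Multiplying by extract or medium volume, with allowance for dilution, will give moles per incubation in cells (C) and medium (M).
2. We will tabulate recovery, (C + M)/amount added, for each culture. This routine check matters because losing more material from one line could imitate transport.
3. We will calculate the retained fraction, C/(C + M), and estimate each line's difference from the control with a 95% confidence interval. Separate cultures will count as replicates, and repeat injections will be averaged.
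4. We will interpret higher retention with less caffeine in the medium as net import, and lower retention with more in the medium as net export. If the lines cannot be distinguished from the control, we will report that no effect was detected under these conditions.
5. We will show the three expressing lines separately, so that readers can see whether an effect is shared or confined to one transformant.

The conclusion will describe net caffeine movement in intact cells at this dose and sampling time. A claim that the permease acts at the cell surface would also need evidence of its location. For the present question, caffeine in cells and medium is sufficient, and greater cellular accumulation can be given its ordinary reading of increased net uptake.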